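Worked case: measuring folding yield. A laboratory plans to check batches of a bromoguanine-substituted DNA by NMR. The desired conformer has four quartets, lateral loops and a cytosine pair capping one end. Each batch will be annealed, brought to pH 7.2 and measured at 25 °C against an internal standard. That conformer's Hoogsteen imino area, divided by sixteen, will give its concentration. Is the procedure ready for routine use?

The calculation divides by the number of protons present, although some of them adjoin a site with two possible charge states. Protons that are present need not be observed. If such a site switches at a rate comparable to the frequency difference it produces, nearby resonances become too wide to integrate.

The cap is such a site, because pairing lifts cytosine's pKa above its free value of about 4.2. If the quartet under it drops out, twelve protons will be divided by sixteen. Every yield will be a quarter too low, and good batches may be rejected. Replicates will agree, since all share the error.

In this kind of fold, all four iminos next to the C•C pair can vanish near neutral pH, probably because the pair exchanges between protonated and neutral forms. A colder probe is no dependable cure, as loop motion can persist below freezing. The procedure therefore needs a calibration first. Take one folded batch through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C. Do not reanneal, which would alter the very yield being measured, and verify from resolved aromatic signals that the conformer ratios hold. Then specify for the assay a pH, probably below 6, at which the imino area equals sixteen times that of a resolved single proton.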